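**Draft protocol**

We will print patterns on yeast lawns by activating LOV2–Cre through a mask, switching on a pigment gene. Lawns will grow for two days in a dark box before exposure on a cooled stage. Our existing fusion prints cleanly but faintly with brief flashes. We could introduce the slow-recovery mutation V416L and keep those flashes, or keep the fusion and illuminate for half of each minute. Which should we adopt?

**Comments**

The first option rebuilds a working molecule to adjust one property. Other properties depend on the same structure, and may go with it. GFP stripped of lysines to evade one degradation pathway, for example, accumulates poorly, possibly because it no longer folds well.

What you stand to lose is silence under the mask. Two days of irreversible dark excision would colour the whole lawn, which you might blame on scattered light.

Prefer the second option. Mutations that retune recovery often raise a LOV2 fusion's dark activity, V416L included, perhaps by destabilising the cage. Even an intact switch may show much less kinetic change than the isolated domain. Other groups' results are mixed, so test before adopting any mutant.

1. Try the existing fusion at thirty seconds of light per minute, holding temperature constant.
2. If prints remain faint, build several slow variants.
3. Grow each beside the parent for two days, then compare exposed and wholly unlit plates.
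4. Discard leaky or unresponsive variants.
5. Compare the remainder at 10–50% illumination, and adopt one only if it prints better with sparse light.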